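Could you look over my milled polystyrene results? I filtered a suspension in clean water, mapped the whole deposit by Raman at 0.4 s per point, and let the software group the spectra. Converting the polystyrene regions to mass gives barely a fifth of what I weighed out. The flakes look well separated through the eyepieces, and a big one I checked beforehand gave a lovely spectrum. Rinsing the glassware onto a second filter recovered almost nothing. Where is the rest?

It is probably still on the filter, with flake edges and whole thin or out-of-focus flakes grouped as background because their spectra are weak. One big flake doesn't show that 0.4 s is enough for the rest.

This loss varies between setups, so check by overlaying the polystyrene regions on the optical image. If flakes are missing or shrunken, size them optically, confirm each with a focused spectrum of about 20 s near its centre, and recalculate the mass from those areas. If you need the map, reclassify against a polystyrene reference, checking the 1001 cm⁻¹ band. Where that band is absent, refocus and try 2 s, though edges may still be lost.

If the outlines agree or a shortfall remains, check the thickness assumed in your conversion by focusing on flake tops and then the filter, since any error carries straight into the mass. Failing that, milling fines may have passed through or fallen between map points. Refilter the filtrate at 0.2 µm, and weigh a larger deposit on a preweighed filter to confirm recovery.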